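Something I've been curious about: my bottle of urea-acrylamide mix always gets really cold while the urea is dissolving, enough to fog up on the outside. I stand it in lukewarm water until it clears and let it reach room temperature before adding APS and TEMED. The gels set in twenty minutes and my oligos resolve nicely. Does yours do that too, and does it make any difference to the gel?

I don't have a bottle of my own, but that happens to everyone's, and it makes no difference to the gel the way you're handling it. Dissolving urea absorbs heat, about 15 kJ per mole, because separating the molecules in the crystal costs more energy than hydrating them gives back. It dissolves anyway because of the gain in entropy. At 7 to 8 M, that is enough to take the bottle below the dew point, so moisture from the room condenses on it. Some instant cold packs work the same way.

The chill would only matter if you poured straight away, since cold mix polymerizes more slowly and holds more dissolved oxygen, which inhibits the reaction. Lukewarm water followed by a return to room temperature takes care of that without the strong heating that speeds urea's breakdown to cyanate. A twenty-minute set and well-resolved oligos are just what you want, so carry on as you are.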